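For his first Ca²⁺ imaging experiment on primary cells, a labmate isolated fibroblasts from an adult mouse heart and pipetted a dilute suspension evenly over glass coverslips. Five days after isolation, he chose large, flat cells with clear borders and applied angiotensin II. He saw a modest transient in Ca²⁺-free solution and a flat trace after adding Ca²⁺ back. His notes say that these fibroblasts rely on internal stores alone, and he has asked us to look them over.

The flat trace may reflect how the cells were grown. When adult mouse cardiac fibroblasts sit far apart on glass, they become myofibroblast-like within about five days. Release weakens, and entry can fall below detection. Dilute seeding and choosing isolated cells both favor this state, so recording more of the same cells will not settle the question.

He should repeat the experiment above about 300 cells/mm², which mainly requires wetting less glass. A drop of diameter d covers πd²/4, so 10,000 attached cells give about 60 cells/mm² across 15 mm and about 500 across 5 mm.

First, he should culture the non-myocyte fraction of one heart in a 25 cm² flask with 10% serum, replacing the medium after two hours. After 24 hours, he should lift the cells with about three minutes of trypsin, wash and count them, and suspend them at 1,000 cells/µL.

Next comes the essential change. He should pipette 10 µL onto the middle of a dry coverslip and leave it unspread, about 6 mm across at most. The cells need 1–2 hours to attach in a humidified incubator, and the drop must not dry. He can then gently add 1–2 mL of medium. For at least the final 24 hours, 0.01% bovine serum albumin should replace the serum. He should image the interior of the patch, drawing small regions inside cells that touch.

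Before interpreting anything, he should count nuclei per area and stain a companion coverslip for α-smooth muscle actin. This marker accompanies weak signaling, although it has not been shown to cause it. Untreated cells should give a short peak to 100 nM angiotensin II without Ca²⁺ and a smaller, lasting rise on return to 2 mM Ca²⁺. Any groups he compares must share density and culture age.

The target comes from limited work in medium 199, and crowding does not protect against TGF-β. If entry remains absent, he should examine the counts and staining, then test a density series.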